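Any pool changes at the rate of input minus output, so its size alone reveals neither.

Take activated T cells whose newest mitochondrial protein has been dyed. While they sit in warm medium, they deliver that protein to lysosomes and lose its fluorescence. Two samples with equal synthesis can thus differ in brightness, even when handled identically.

Or take bacteria living within host cells and given a short pulse of wall probe. Probe that escapes washing keeps entering the wall as older label is removed, so fast renewal looks like stability. In both examples, an unmeasured flow changes the meaning of the signal.

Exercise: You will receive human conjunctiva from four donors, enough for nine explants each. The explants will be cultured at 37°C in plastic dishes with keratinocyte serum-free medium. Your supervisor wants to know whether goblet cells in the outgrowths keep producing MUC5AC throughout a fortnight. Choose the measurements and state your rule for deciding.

Solution: The task is to establish input to a pool that starts full. With modest output, such a pool remains visible long after input fails. Mucin corresponds to the label, and secretion to its removal. Whereas clearance dims the T cells, retention would flatter these cultures. As with the bacterial probe, a reserve may also keep feeding the next compartment, here the medium. That explanation is unproven, and instead of blocking a flow you can examine the source.

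Expect MUC5AC staining and reduced secretion to continue after the mRNA is undetectable and full-size protein is scarce. Neither proves production. Compare each donor's freshly isolated epithelium with outgrowths from days 7 and 14, omitting the explants. Run RT-qPCR against several stable reference genes, and quantify the blot smear at about 500 kDa and higher per microgram loaded. Assay lysate and medium separately with UEA-1 lectin, using equal collection intervals and dividing by cell protein. Report losses from day 0, and answer yes only if transcript and full-size protein remain clear and all four measures hold up from day 7 to day 14.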